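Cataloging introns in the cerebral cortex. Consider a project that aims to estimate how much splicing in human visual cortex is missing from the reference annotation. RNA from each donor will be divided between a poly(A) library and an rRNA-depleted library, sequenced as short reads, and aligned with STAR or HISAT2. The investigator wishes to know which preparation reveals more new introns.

Both aligners report spurious introns between similar repeats lying close together. Suspect junctions form roughly 7% of spliced alignments in depleted cortex libraries, five to eight times the poly(A) figure, so raw counts flatter depletion. Conventional quality checks fall short because such junctions can carry canonical motifs, recur among donors and appear in annotations. Before assembly, process every sample with EASTR, which removes suspect alignments according to the similarity of the splice-site flanks and their copy number in the genome. Then state each preparation's flagged fraction, and judge the two by the distinct junctions that remain.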